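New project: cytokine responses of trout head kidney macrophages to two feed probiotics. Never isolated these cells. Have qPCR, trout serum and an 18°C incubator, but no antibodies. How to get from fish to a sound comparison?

Use Percoll enrichment followed by adherence, then compare both probiotics by qPCR on cells from each fish. Practise on two fish, then aim for six to eight, since fish are your replicates.

Euthanise and bleed each trout, remove the head kidney aseptically, and press it through a 100 µm strainer into cold L-15 with 2% serum, 10 U/ml heparin and antibiotics. Layer onto isotonic 34%/51% Percoll and spin at 400 g for 30 minutes at 4°C, brake off. Wash the interface cells and seed about two million per well in 24-well plates in L-15 with 0.1% serum. Incubate at 18°C without CO2, rinse off unattached cells after three hours, and rest overnight in 5% serum. FBS is usual, but pooled trout serum inactivated at about 45°C for 30 minutes also works. A Giemsa stain checks enrichment without antibodies.

Add washed probiotics at ten per adherent cell, alongside medium and a positive control. Killed E. coli suits this, because trout respond poorly to ultrapure LPS. Start with heat-killed probiotics, or use live ones without antibiotics if viability matters to your question.

Lyse at 4 and 24 hours, treat the RNA with DNase, and measure il1b, tnfa, il8 and il10 against two validated reference genes, checking which paralogues your primers detect. Analyse ΔCt values paired by fish.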